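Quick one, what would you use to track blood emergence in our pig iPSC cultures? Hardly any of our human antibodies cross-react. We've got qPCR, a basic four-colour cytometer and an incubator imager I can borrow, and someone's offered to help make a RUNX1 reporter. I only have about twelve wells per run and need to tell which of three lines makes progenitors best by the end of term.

I'd use qPCR to track emergence and methylcellulose colony counts to rank the lines, since colonies measure progenitors directly and need no antibodies. Skip the RUNX1 reporter for now, as making and validating it in three lines would swallow the term.

Give each line four wells, seeded equally. In the first run, harvest one per line on roughly days 6, 8, 10 and 12, pooling floating and dissociated attached cells. Count them, plate 20,000 per dish in duplicate, and keep the rest for RNA. Use pig-specific primers for RUNX1, CD34, GATA1 and PTPRC, with two reference genes. Borrow the imager to spot when round cells start budding.

Then do three independent runs with duplicate wells at the two best time points, allowing for lines peaking on different days. Score at 7 and 14 days and rank by total colonies per starting well, noting mixed colonies separately. Test your methylcellulose on pig marrow now, because human cytokines, especially IL-3 and GM-CSF, may need replacing with porcine ones.

If you buy one antibody, make it anti-pig CD45, such as clone K252.1E4, and use it with a viability dye. CD45+ yield alongside qPCR is a reasonable fallback if colonies won't grow, though it also counts mature blood cells.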